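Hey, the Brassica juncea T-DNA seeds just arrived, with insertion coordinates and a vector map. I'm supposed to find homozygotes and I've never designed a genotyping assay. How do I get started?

Use two PCRs per plant, one for the insertion and one for the empty site. B. juncea is allotetraploid, so primers must distinguish the subgenomes, or homozygotes will look heterozygous.

1. Sow about 24 seeds, expecting six homozygotes from a selfed heterozygote.
2. BLAST 1 kb either side of the insertion against the supplier's reference assembly and align the related copies.
3. Design flanking primers in Primer3 (Tm 60°C, about 700 bp apart), with their 3' ends on bases unique to your copy and further differences between them.
4. Add an outward-facing primer 200 bp inside the left border, trying it with each flanking primer.
5. Run 32 cycles (57°C annealing, one-minute extension) with wild-type and water controls, and sequence both products.

Homozygotes should give only the insertion band. If none appear, sequence the empty-site band from the two-band plants, since primers that look specific on wild type can amplify a related copy once their target is interrupted. If so, redesign them.

Confirm each homozygote by checking that about 20 selfed progeny all carry the insertion.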